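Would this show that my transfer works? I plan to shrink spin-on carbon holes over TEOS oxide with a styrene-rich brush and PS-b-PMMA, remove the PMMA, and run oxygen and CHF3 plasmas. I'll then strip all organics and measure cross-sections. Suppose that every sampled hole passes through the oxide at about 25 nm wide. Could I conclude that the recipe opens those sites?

Yes is where I end up, though people will first mention polymer shrinking under the electron beam, which can't affect a stripped sample. Your walls and floor are unlike materials under one coating, and such surfaces can sort a polymer differently, hiding a barrier below an apparent opening.

That misleads anyone who infers a through-hole from the mask, but you will be looking at the oxide itself. The brush may well leave the carbon PS-wetting and the TEOS PMMA-wetting, so that the floor gathers its own PMMA under a thick PS plug. A plug can only obstruct etching, however, so a hole through the oxide means that any plug there was cleared. Report the diameters and the number of sites as planned.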